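Until enough time has passed, a slow response cannot be told from an absent one. Any endpoint chosen for fast responders therefore undercounts what slow ones can do.

Some cancer cell lines seem resistant to an inhibitor of the enzyme MTAP on day six, when a sensitive reference line has already responded. By day twelve they too are strongly inhibited. Possibly they buy time by making extra enzyme.

Similarly, a mildly reactive compound may release its target enzyme when diluted after an hour, and so be called reversible. Left for twelve hours, it inactivates the enzyme for good, probably because the permanent bond forms long after binding.

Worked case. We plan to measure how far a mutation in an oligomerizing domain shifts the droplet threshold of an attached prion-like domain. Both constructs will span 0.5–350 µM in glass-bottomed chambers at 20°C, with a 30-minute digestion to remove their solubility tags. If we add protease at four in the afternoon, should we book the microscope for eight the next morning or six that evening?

One endpoint must serve both an intact and a weakened sample, and weakening may delay a response as well as reduce it. The evening session is our day six, or our one-hour dilution. It would put the mutant's threshold too high and exaggerate the mutation's effect.

Book the morning. Weak prion-like constructs can stay clear for 10–12 hours after cleavage at concentrations that later condense, probably owing to slow nucleation, so clear wells at two hours set no lower limit. Seal the chambers as soon as protease is added, keep them at 20°C, and score both series at 16 hours. Reimage at 24 hours, and wait longer if the lowest concentration with droplets is still falling.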